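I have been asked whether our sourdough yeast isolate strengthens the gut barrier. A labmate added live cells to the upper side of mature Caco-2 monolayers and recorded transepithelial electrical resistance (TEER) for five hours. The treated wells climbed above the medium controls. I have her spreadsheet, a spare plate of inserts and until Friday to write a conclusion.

I can't call this strengthening. Live yeast raise TEER nonspecifically for roughly six hours, possibly by piling up on the surface, and junctions could be opening underneath. I need tracer flux.

I'll add 1 mg/mL Lucifer Yellow apically with the yeast, then read basal fluorescence at the start and hourly for at least seven hours. I'll divide the treated fluorescence gain by the control gain and multiply by 100. Values reliably above 100 mean leakage, while lower ones support tightening. An early null settles nothing. I'll save TEER for filtered supernatant.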